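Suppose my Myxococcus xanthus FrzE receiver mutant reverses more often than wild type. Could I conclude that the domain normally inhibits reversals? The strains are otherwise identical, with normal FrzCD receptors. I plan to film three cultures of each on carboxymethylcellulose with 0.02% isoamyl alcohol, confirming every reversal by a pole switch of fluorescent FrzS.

Best answer: You're inferring a regulator's role from how often a system switches, which can mislead when loss of a brake coincides with heavy stimulation. Together they can shut switching down, probably through excess signal. Receiver mutants do this at high alcohol doses or with a hyperactive receptor, making an inhibitor look like an activator.

That requires strong activation, however. Your receptors are normal, and 0.02% is well below both the crossover near 0.075% and the wild-type plateau near 0.15%. In this range, removing inhibition raises reversal frequency in the ordinary way.

So yes, the usual reading holds. Divide verified reversals by tracked time, compare the strains across your three cultures, and report a reproducible increase as evidence that the domain inhibits reversals under these conditions.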